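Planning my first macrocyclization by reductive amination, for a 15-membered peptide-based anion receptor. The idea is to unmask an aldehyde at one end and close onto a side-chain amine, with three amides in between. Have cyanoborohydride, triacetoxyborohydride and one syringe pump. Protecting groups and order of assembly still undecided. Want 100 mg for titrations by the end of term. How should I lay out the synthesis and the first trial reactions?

I'd assemble the chain in solution, with the aldehyde masked as a dimethyl acetal and the side-chain amine as Cbz, then cyclize with cyanoborohydride. Allowing for a 25% closure and trials, aim for about 1 g of precursor.

1. Couple with EDC/Oxyma, using Boc for temporary protection and installing the acetal last so it avoids the acid steps. Permanently cap any other amine. Avoid an aldehyde with an adjacent stereocentre, which can epimerize, or one that can reach an amide NH through a five- or six-membered ring.
2. Take 100 mg through early. Remove Cbz by hydrogenolysis, then hydrolyse the acetal with aqueous TFA, following by LCMS. Concentrate cold and use the salt immediately, since free amino aldehydes oligomerize.
3. Run three 10 mg trials at room temperature. For the first, use methanol at 1 mM, buffered to roughly pH 6 with sodium acetate and acetic acid. Wait 30 minutes, then add 2 equivalents of cyanoborohydride.
4. For the second, pump the salt into the same buffered reductant over eight hours, finishing at 5 mM. For the third, try 3 equivalents of triacetoxyborohydride and 1 of DIPEA in dichloroethane at 1 mM, adding DMF if needed for solubility.
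5. Check reduced samples at two hours and overnight. The product is 16 Da below the amino aldehyde. Dimer calls for greater dilution or slower addition, while alcohol (plus 2 Da) calls for longer imine formation before reduction. Check isotope spacing, because doubly charged cyclic dimer overlaps the monomer.
6. Scale the winner in two or three portions. Cyanoborohydride can release HCN, so use a hood, work up basic and segregate the waste.

If dimer persists, try tetrabutylammonium chloride as a template during imine formation. The fallback is an intramolecular Mitsunobu reaction between the corresponding nosyl amide and alcohol. If you have to rebuild the chain, a temporary 2,4-dimethoxybenzyl group on one amide nitrogen may help it fold, though that needs a small trial on your ring. Choose an amide remote from the aldehyde, since bulk beside it may block closure. The group comes off in TFA, so unmask the aldehyde with milder acid.

Before titrating, isolate the free base or exchange to hexafluorophosphate, because residual trifluoroacetate or chloride will distort your binding constants.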